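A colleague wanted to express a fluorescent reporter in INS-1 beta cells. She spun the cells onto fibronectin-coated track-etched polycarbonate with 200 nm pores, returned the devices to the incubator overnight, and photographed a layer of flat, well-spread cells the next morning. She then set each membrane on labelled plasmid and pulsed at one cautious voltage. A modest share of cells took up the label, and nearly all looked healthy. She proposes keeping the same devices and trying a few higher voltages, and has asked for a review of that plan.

Her plan is sound. Poor delivery through polycarbonate calls for a change of surface when cells are spun down and pulsed within minutes. Centrifugation alone does not appear to seal them over the pores, and in that workflow even fibronectin can fail with INS-1 cells, whereas a thin alumina coating helps greatly.

Her cells, however, had all night to attach, and her photographs show that they spread. Fibronectin is an established surface for cells cultured on the membrane for hours. She has no reason to recoat, and can tune the pulses as usual.

1. Keep the membrane, coating, seeding density and overnight culture unchanged, so that any difference can be attributed to voltage.
2. Test the present voltage and several modestly higher ones on separate devices. Hold pulse width, frequency, duration, electrode spacing and plasmid concentration constant.
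3. Include untreated cells to set the fluorescence background. At each voltage, also pulse cells without plasmid to reveal electrical damage.
4. Measure labelled plasmid immediately after pulsing. This shows entry before survival and expression complicate the picture.
5. Reseed a known number of cells from each condition. At 48 hours, measure both reporter expression and absolute cell count, because a viability stain misses cells that detached and were washed away.
6. Interpret losses using the controls. If cells pulsed without plasmid also disappear, reduce the voltage. If only those given plasmid disappear, try less plasmid, accepting that more cells may remain untransfected.
7. Choose the lowest voltage that gives enough living, expressing cells, and confirm it on independent days.

She can start the voltage series with the devices she already has.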